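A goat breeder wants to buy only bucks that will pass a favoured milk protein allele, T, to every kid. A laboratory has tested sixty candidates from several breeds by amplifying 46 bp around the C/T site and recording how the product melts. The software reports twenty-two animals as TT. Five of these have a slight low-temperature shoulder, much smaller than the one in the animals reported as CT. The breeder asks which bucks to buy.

Question 1. The usual approach is to recommend every buck labelled TT. What is wrong with that?

Answer. The five may be CT, and would then pass C to about half their kids. A variant under a primer on the C chromosome, even at the 5' end, can delay its amplification and pull the curve toward TT.

Question 2. Why would a true heterozygote show so small a shoulder?

Answer. The shoulder reflects mispaired C and T allele strands. If T supplies a fraction p of the product, their expected share is 2p(1-p), which drops from one half to under one fifth as p rises from 0.5 to 0.9. Support for this happening with 5' mismatches is limited, so it needs checking.

Question 3. What should happen before the purchase?

Answer. Retest the five and withhold persistently unusual calls. With outside primers, sequence roughly 500 bp from an unusual buck, a typical CT and a TT, examining both primer sites in full. If either varies, replace the assay or genotype by sequencing. Confirm shortlisted bucks by sequencing too, because a completely lost allele leaves no shoulder.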